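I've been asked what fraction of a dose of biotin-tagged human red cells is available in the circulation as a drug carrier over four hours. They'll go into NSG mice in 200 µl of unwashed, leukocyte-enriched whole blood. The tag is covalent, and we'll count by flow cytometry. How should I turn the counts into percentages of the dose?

Label leaching out is the usual fear, but this tag is covalently attached. What matters more is that I need a starting value for something that may move quickly, and a delayed look can miss a whole phase. Weak and strong T cell receptors can look identical after overnight stimulation, because the weak one's activation marker has caught up.

For me, even the customary 5-minute bleed would be late. Some human cells have left by then, probably sequestered, so calling it 100% would exaggerate carrier availability.

With this product, that bleed sits in the trough, and normalized red cells tend to climb past 100% over 2–4 hours without first dipping. I'll use the injected mixture as my reference instead. I'll add about 20 µl of washed fluorescent mouse red cells, divide each bleed's tagged-cell-to-tracer ratio by the injected ratio, and find the trough in a pilot sampled closely from 1 minute.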